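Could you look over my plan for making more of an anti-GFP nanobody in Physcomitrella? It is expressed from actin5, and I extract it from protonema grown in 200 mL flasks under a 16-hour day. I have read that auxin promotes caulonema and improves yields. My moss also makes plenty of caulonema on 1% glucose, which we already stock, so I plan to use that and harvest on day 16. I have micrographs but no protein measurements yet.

Glucose will not stand in for auxin. Both produce caulonema, yet auxin can increase product per gram severalfold, whereas 1% glucose can leave you with a tenth or less of the sugar-free level after about two weeks. You should not expect much extra tissue either. The cause is unknown, and your micrographs cannot tell you how much nanobody is present.

I would proceed this way.

1. Prepare Knop medium containing microelements and 1 g/L MES, at pH 5.5, with no sugar.
2. Start six illuminated flasks at about 100 mg dry weight per litre. Give three of them 10 µM 1-naphthaleneacetic acid early in the run. Higher doses are unlikely to help.
3. Measure nanobody, biomass and nitrate on days 4, 7, 9, 12 and 16.
4. Choose the treatment and date giving the most nanobody per flask, calculated as content per gram times fresh weight. Auxin can reduce growth, so content alone may flatter it.

These effects may differ between proteins. If you want to verify the glucose penalty for yours, carry three glucose flasks alongside the others until day 16.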